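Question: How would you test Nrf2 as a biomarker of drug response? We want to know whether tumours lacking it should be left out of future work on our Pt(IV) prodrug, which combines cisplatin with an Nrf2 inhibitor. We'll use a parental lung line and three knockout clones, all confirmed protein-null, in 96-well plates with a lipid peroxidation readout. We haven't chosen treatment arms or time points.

Best answer: People will ask about residual Nrf2, but your clones are confirmed to have none.

The subtler issue is that your marker may influence how much drug gets switched on. A marker like that can separate responders from nonresponders through conversion speed, while appearing to report the presence of a target.

Nrf2 controls reductants, and Pt(IV) has to be reduced before either payload acts. An early reading could make slowly activating clones look inherently unresponsive, and you might exclude tumours that longer exposure would kill. Not all labs' results agree, so find out in your own cells.

No response in the clones wouldn't show that the drug needs Nrf2 as its target, even with high resting peroxidation and a good RSL3 signal. Run vehicle, prodrug, free cisplatin, free inhibitor and both free agents at matched doses. If the clones respond to cisplatin but not the prodrug, suspect delivery or activation. Don't use glutathione as a proxy, because reduction in cells can run through protein cysteines.

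Sample at perhaps 4, 12 and 24 hours, and add a later viability reading. Base your interpretation on two measurements in each line: total platinum for uptake, and the DNA-bound fraction of that platinum for release.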